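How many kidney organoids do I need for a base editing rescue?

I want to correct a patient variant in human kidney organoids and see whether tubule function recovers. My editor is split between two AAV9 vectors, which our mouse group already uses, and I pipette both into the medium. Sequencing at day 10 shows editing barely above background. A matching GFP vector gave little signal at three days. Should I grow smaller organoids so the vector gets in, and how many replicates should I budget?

Most people would shrink the organoids or add more vector, but either leaves the likeliest problem in place. AAV9 earned its reputation in animals and often works poorly in culture. Even in renal monolayers, where every cell is exposed, expect it to label only a few percent. AAV2 manages around one cell in ten, while AAV6 can label the great majority. Since your editor needs both halves in the same cell, sort out the capsid before counting replicates.

1. Obtain the same GFP cassette in AAV6 and AAV2. Keep AAV9 as your reference and include wells without vector.
2. Dissociate sibling organoids and count their cells. If you can run renal monolayers alongside, count a spare well too.
3. Dose at 100,000 vector genomes (vg) per cell. Volume in mL is cells × vg per cell ÷ titre in vg/mL. For 50,000 cells and a stock of 1 × 10^12 vg/mL, that is 0.005 mL, or 5 µL.
4. Add it to the medium of intact, suspended organoids, each in its own well of a low-adhesion 96-well plate.
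5. Image at 72 hours, then dissociate and measure GFP in live single cells, setting the gate with the untreated sample.
6. Reserve some organoids for sections stained with LTL and PODXL, to check the core, proximal tubules and podocytes. AAV6 should light up most of the tissue, but the organoid evidence is sparse and rests on images.
7. Repeat with the editor in the winning capsid. Keep the lowest adequate dose that neither reduces viability nor raises injury markers.

Even with widespread GFP, split editing may stay in the single digits and need not rise steadily. Follow editing and tubule function for several weeks, then use the effect and variability you observe to decide whether a rescue is detectable and how many organoids it requires.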